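How can a working molecule fail a test of its function? The RNA-targeting enzyme Cas13 offers one answer. Its guides, when made from the customary promoter, remain largely nuclear, so even well-chosen ones perform poorly against messages in the cytoplasm.

Immune cells offer another. Macrophages can make plenty of the channel CALHM6 yet show no ATP release through it on calcium removal, probably because it hasn't reached the surface. Both molecules are examined in one place while apparently waiting in another.

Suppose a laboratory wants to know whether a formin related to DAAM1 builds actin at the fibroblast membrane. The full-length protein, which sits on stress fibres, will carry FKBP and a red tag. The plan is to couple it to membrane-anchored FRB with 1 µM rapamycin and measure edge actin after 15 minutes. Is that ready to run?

Stress fibres could be this formin's waiting room, leaving the membrane undersupplied and producing a false negative. DAAM1 itself scarcely relocates with rapamycin alone, apparently because actin restrains it. For its relative, that is only a suspicion, so run a pilot with free FKBP in another colour.

If both move, proceed. If neither does, check the drug and anchor. If only free FKBP moves, try loosening the formin with 500 nM latrunculin A alongside the rapamycin for about 15–20 minutes, retuning these DAAM1 conditions as needed. Once actin foci appear and the formin reaches the membrane, wash into warm rapamycin-containing medium and immediately film the regrowth.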